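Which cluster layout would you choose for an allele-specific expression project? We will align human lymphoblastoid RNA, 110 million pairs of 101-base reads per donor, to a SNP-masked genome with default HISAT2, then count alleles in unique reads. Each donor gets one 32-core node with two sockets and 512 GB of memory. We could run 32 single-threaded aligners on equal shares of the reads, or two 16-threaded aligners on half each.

The obvious concern is holding 32 copies of the index, but 512 GB is ample for that. The layouts also differ in how many isolated workers share the evidence. If workers make discoveries as they go and never exchange them, adding workers leaves each one less informed, even on identical hardware.

HISAT2's discoveries are splice sites, which it applies to later reads. Threads within a process share them, whereas separate processes don't, so your first layout is a 32-way split despite occupying one node. Surprisingly, it should give the more attractive summary, with roughly 2% more unique reads and 11% fewer secondary alignments than an unsplit run. The likely explanation is that missing junctions hide competing placements. You would be admitting reads of doubtful origin, and any that belong to a related gene could distort an allelic ratio.

Choose the two 16-threaded aligners, one per socket, and keep that arrangement for every donor. The additional unique reads from heavy splitting are nearly all multimappers under another label, so giving them up is no evident loss of accuracy. Two halves still make a split, so align one donor in a single process too. Compare unique reads, secondary alignments and mismatch rates, as overall alignment rate will barely respond. Finally, pair up the unique reads by name and mate, count those whose chromosome or position differs, and see whether they cover the heterozygous sites you intend to test.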